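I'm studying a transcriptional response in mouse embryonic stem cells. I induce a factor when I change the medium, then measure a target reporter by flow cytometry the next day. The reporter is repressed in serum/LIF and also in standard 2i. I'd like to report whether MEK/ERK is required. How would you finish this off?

Your overnight assay outlasts the suppression that 2i reliably provides. With CHIR99021 present, phospho-ERK resurfaces after approximately eight hours, so even ERK-dependent responses, including Nanog autorepression, can persist.

Adapt cells for two passages to serum/LIF with 1 µM PD0325901 as the only inhibitor, and repeat alongside 2i. Check induction and compare background-subtracted medians with each medium's uninduced control. The rebound isn't reported consistently across labs, so follow phospho-ERK by blot from feeding to harvest. Losing repression only under lasting suppression indicates dependence, while keeping it despite verified suppression supports independence.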